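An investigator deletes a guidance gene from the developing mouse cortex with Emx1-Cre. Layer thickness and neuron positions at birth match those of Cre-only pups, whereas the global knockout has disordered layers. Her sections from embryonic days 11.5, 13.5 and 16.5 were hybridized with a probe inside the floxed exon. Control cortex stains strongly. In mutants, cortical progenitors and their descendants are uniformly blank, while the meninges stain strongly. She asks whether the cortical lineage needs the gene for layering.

Normal conditional mutants arise either because the targeted cells can manage without the gene or because too many of them kept it.

Question 1. When is the second explanation a concern?

Answer. It matters when loss is unmeasured, partial or inferred from a reporter. Even an early driver can then miss a defect that a later one uncovers, so the result should be stated only for that genotype. Labs differ on how often this happens, so check your own allele in the target cells.

Question 2. Does it apply here?

Answer. It does not. The probe recognizes the deleted exon itself, and the signal is gone throughout the lineage while layers are being generated. Meningeal staining shows that the assay worked on those very sections.

Question 3. What should she conclude?

Answer. She can take the result at face value, without waiting for another driver. Expression in the Emx1 lineage is dispensable for the layering traits measured at birth. Combined deletions could test whether a paralog or neighboring tissue compensates.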